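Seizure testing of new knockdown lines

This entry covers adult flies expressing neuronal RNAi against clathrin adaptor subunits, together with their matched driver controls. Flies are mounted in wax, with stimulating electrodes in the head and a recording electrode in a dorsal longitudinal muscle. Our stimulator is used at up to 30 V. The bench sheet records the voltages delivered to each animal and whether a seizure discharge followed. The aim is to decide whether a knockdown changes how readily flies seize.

Always test a new line on two schedules, using separate flies. Trains too weak to cause a seizure can apparently protect against subsequent ones, even five minutes later and to different degrees in different lines. One ascending series can therefore make a normally susceptible line look resistant.

1. Pilot low and high starting voltages. The high start must comfortably exceed typical responder thresholds, so that most flies meet no weak train. If controls seldom seize, start fresh flies higher before lengthening pulses.
2. Randomize each genotype between 5, 10, 15, 20, 25, 30 V and 20, 25, 30 V, adjusted for the rig. This split matters most, because it exposes any effect of the early steps. Very sensitive mutants need 1 V increments from 1 V.
3. Give 2 s trains (200 Hz, 0.1 ms pulses) at five-minute intervals until the first seizure. Confirm giant fiber responses with single pulses, since a failed preparation also shows no seizure.
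4. Compare the proportions seizing between genotypes on each schedule with Fisher's exact test. This primary outcome assigns no threshold to non-responders.
5. List first-seizure voltages for low-start responders separately, because they are a selected subset. High starts cannot locate thresholds under 20 V.
6. Measure schedule dependence as D = (knockdown − control, low start) − (knockdown − control, high start). The approximate standard error is √Σ[p(1−p)/n], using each group's proportion p and size n. With 20 flies in each, expect a 95% interval around ±40 percentage points.
7. Fit censored thresholds only if each genotype's proportions agree across schedules, as fixed thresholds require. Resistance on both supports lower baseline susceptibility. Resistance only from the low start suggests stimulation history, so add high-start flies held an extra 15 minutes to control for mounting time.

Evidence for this protection is limited, and vesicle depletion is an untested explanation. Some strains show little effect, so check every line and its control. Where the schedules demonstrably agree, one will do.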